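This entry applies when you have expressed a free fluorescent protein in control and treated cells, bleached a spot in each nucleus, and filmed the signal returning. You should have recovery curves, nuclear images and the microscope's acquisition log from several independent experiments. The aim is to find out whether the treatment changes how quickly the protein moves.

1. Simulate the actual bleach duration and imaging delay, because ignoring movement during bleaching lowers the fitted diffusion coefficient, D.
2. Fit one component per condition and inspect early residuals averaged across nuclei. Labs disagree on whether free fluorescent protein has a slow pool, so check yours.
3. Add a slow pool only if it removes a reproducible mismatch. Slow molecules bleach more deeply, so overlooking a few percent can lower D although the rest move normally.
4. Compare fast D and slow fraction separately, since either can alter recovery.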